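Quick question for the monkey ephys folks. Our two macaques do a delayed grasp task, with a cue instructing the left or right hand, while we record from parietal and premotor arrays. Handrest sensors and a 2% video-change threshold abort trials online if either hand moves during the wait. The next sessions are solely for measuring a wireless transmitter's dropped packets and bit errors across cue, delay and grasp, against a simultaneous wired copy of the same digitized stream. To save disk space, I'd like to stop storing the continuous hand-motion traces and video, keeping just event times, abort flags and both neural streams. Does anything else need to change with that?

Dropped packets and bit errors are found by comparing the wireless stream with the wired copy. Because both carry the same digitized samples, any movement artifact or neural variability arising before the split appears in both and cannot masquerade as a transmission error. Both streams are being kept, along with the event times needed to assign errors to cue, delay and grasp.

The most plausible way to regret the missing recordings would be to find a burst of losses and want to know what the animal was doing. Posture can change antenna orientation or obstruct the radio path. However, the stated aim is to measure error rates across task epochs, and any such losses will still be counted in the correct epoch. Explaining them geometrically would be a separate experiment, probably requiring head and antenna tracking that hand recordings would not supply.

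Small hand movements below the abort threshold are another possibility. These would matter if delay activity were being interpreted as planning for the left or right hand, since covert movement could mimic a preparatory signal. No such inference is being drawn from these sessions, and a slight twitch does not make a corrupted bit any less measurable.

Task enforcement is also preserved. The handrest sensors and video threshold operate online, and the proposal removes only their storage. Trials with detected movement will still abort, and the saved flags will identify them for exclusion or separate counting. Nor does aligning the streams depend on video, because the shared sample sequences allow the wireless record to be matched to the wired one on either side of a gap.

Every quantity these sessions are meant to deliver can therefore be recovered from the retained files. Stop storing the motion traces and video as proposed; nothing else needs to change.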